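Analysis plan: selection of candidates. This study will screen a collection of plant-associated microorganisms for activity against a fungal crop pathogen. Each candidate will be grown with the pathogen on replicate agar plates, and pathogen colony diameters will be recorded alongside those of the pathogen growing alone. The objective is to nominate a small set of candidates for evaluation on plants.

Candidates are conventionally ranked by percentage inhibition, which cannot separate killing from temporary suppression. We will therefore subculture equal, antagonist-free pathogen plugs from all plates and express their regrowth as a percentage of pathogen-only regrowth. Both outcomes will be reported separately for at least two strains, because lethality can differ between them. A non-antagonistic isolate will establish how much inhibition any neighbour causes. Priority will go to candidates that largely eliminate regrowth of one strain and exceed that baseline against the remainder. Strong reversible inhibitors will also advance, since better protection by killers is unproven.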